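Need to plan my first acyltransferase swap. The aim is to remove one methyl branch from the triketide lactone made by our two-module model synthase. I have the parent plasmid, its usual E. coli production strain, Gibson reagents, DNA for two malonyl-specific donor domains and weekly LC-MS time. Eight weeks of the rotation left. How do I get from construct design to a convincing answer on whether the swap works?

I'd swap both donors into the same module, each with two sets of boundaries, and compare all four with the parent. Junctions often matter as much as the donor. If either methyl will do, choose module 2, so the altered intermediate needn't pass through another ketosynthase.

If you feed propionate, supply malonyl-CoA too. It's scarce in E. coli, so even a working swap can make mostly parent lactone.

- In week 1, align the donors with your module. Design one version replacing the AT alone and another including the KS-AT linker and the adjoining part of the post-AT linker. Order primers, a compatible plasmid carrying Rhizobium trifolii matC and matB (malonate importer and malonyl-CoA ligase) and a desmethyl lactone standard, if obtainable, and confirm parent production.
- In weeks 2 and 3, assemble gel-purified fragments with unique 30 to 40 bp overlaps and sequence the whole plasmids. Make a negative control by changing the target module's KS catalytic cysteine to alanine. Put matBC into your host.
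- In weeks 4 and 5, grow three colonies each of the swaps, parent and negative control under your usual conditions, with and without 20 mM neutralized sodium malonate at induction. Keep the precursor feed, since the other module still needs methylmalonyl-CoA. Extract acidified broth with ethyl acetate, adding an internal standard, and freeze the pellets.
- In weeks 6 to 8, repeat the best construct independently, including a host without matBC, and confirm the product, leaving room for one redesign.

Look for a product 14.016 Da lighter than the parent lactone, usually eluting earlier on C18. A convincing result is a reproducible peak, absent from the negative control and at most a trace in the parent, that matches the standard in retention and fragmentation. Without a standard, use accurate mass and MS/MS, with NMR if yield allows. Expect a lower titre, so inject concentrated extracts too. Judge swaps from the malonate-fed cultures, reporting both lactone titres and their ratio. If parent lactone still dominates, check by LC-MS that malonyl-CoA rose before blaming the domain.

If nothing appears, run soluble fractions from the pellets on a gel. Missing or insoluble protein calls for induction at 18 °C or new boundaries. Soluble, full-length protein suggests impaired catalysis, so try new junctions or the other module. Changing the parent AT's specificity motif is a quick fallback, though it usually gives mixed products.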